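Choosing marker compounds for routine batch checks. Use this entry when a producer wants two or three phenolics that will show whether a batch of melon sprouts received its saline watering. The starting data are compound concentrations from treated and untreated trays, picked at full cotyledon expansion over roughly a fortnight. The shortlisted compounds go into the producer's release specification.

1. Weigh and assay each tray's first-week and second-week picks separately. Despite matching in stage, they can differ chemically more than treated and untreated sprouts do.
2. Model salt, pick and their interaction, with tray random, because picks share a tray but may respond differently.
3. Shortlist compounds that distinguish treatments within each pick. A marker chosen from blended material may merely track slow sprouting.
4. Specify which pick each limit applies to, since baselines can differ.
5. Confirm on the producer's own seed, because supporting evidence is limited.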